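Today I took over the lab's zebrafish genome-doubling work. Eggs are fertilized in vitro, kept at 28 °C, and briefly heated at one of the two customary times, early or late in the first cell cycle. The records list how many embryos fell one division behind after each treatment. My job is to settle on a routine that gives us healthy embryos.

What stands out is that nobody heated between the customary times. That interval contains the best-tolerated stage, lasting about two minutes, when the pronuclei have just fused and prophase has yet to start. Our records count doubling, which cannot tell me about damage, and most cleanly stalled embryos may still fail. I will default to 18 minutes after fertilization, stain unheated embryos to locate the end of fusion here, and test two-minute steps around it alongside our old times. Support for this optimum is modest, so normal development across several clutches will decide.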